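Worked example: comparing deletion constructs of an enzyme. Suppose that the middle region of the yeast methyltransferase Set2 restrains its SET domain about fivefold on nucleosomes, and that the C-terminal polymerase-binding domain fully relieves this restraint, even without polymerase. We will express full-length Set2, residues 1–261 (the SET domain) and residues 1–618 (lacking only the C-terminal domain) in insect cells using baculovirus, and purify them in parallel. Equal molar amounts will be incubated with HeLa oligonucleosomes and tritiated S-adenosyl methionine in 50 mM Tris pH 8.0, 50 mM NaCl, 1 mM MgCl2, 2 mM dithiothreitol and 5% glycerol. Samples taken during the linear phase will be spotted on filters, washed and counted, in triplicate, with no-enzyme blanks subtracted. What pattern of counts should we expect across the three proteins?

Let's set the SET domain's rate at 1. Residues 1–618 carry the brake without its release, giving 0.2, while the full-length protein carries both and returns to 1.

Could something run out and flatten that difference? With illustrative amounts of 0.2 pmol enzyme turning over roughly once every ten minutes, we transfer 0.4 pmol of methyl groups in twenty minutes, against perhaps 10 pmol of H3 and 20 pmol of SAM. That uses only a few percent, even allowing for some premethylated HeLa H3K36, and sampling in the linear phase guards against depletion. At roughly 15 Ci/mmol, we get about 13,000 dpm versus 2,700, both readily countable.

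We might also wonder whether 1–618 could read low through misfolding. To mimic the restraint, about 80% of it would have to be dead. But the cut lies some 350 residues beyond the catalytic region, removes a separately folding domain, and the proteins are purified in parallel, so such selective damage is unlikely. Even a 20% loss would only turn fivefold into about sixfold.

We should therefore expect similarly high counts from full-length Set2 and 1–261, and about one fifth as many from 1–618, roughly 5:5:1 after blank subtraction.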